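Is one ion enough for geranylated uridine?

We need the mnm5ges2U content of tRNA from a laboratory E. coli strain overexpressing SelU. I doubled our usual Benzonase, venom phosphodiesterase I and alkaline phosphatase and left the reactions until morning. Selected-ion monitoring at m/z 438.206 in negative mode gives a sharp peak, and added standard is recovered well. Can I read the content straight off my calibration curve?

Not yet, because this digestion can release some mnm5ges2U as an unidentified species 154 Da heavier, even once the dinucleotide is nearly gone. Your added standard bypasses cleavage, so it cannot expose this.

Reinject in full scan and look throughout the gradient for 592.2 ± 0.2, plus the dinucleotide at 744.232. Require matching isotopes and base fragments, and a clean enzyme-only blank. Divide each of the three areas by its own response factor and add them. The evidence is only qualitative, so if sizable extra peaks remain uncalibrated, report your figure as a lower bound.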